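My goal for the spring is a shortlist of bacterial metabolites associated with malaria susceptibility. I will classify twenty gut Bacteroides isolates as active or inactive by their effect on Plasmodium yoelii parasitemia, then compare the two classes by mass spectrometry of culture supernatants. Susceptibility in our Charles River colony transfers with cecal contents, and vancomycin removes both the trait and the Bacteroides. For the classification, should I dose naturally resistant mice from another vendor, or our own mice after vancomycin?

An isolate's apparent activity can change between assays: a Bacteroides strain that leaves parasitemia unchanged in untreated other-vendor mice can raise it in vancomycin-treated mice from the susceptible colony. Your first option therefore risks putting active strains in the inactive class. A metabolite shared by the real contributors would then appear on both sides of your comparison and could drop off the shortlist, however good the spectrometry.

Use the complete procedure that works in this stock. Provide 0.25 g/L vancomycin in drinking water for two weeks, renewing it weekly, and then stop. Gavage each isolate at 200 µL a day for eight days before challenge, preparing it daily by resuspending a 10 mL, 48-hour anaerobic culture in 1 mL of saline.

Every batch needs untreated and drug-only mice from your colony. Accept its classifications only if the drug-only group stays resistant, and score isolates by how far they move parasitemia from that baseline toward the untreated level. Take the second option, and build the metabolite comparison on those scores.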